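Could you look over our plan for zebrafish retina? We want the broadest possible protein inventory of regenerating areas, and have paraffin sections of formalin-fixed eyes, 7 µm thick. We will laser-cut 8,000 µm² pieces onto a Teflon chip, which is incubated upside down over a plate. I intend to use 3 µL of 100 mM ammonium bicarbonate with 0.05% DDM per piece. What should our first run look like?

Start with 13 µL of 25 mM triethylammonium bicarbonate (TEAB) and no detergent. DDM is useful against plastic walls, but your droplets barely touch their support and probably lose little protein to it. In this format, adding DDM tends to shorten the protein list. Dilute TEAB should also give somewhat better coverage than ammonium bicarbonate.

Invert the loaded chip over a prechilled plate, heat at 90 °C for 40 minutes with the block lid off, and cool for five minutes. Add 2.5 µL of 10 ng/µL trypsin/Lys-C and digest, still hanging, for an hour at 37 °C. Acidify with 1 µL of 10% formic acid, then spin into conditioned C18 tips for one minute at 800 × g. Turn off fixed cysteine alkylation when searching.

Findings elsewhere are mixed, and membrane-rich retina may behave differently. Make your first run a check, with at least five matched pieces without DDM, five with 0.02%, and blanks. Search the groups separately and compare total identifications and precision, since the membrane protein share can rise while the total drops.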